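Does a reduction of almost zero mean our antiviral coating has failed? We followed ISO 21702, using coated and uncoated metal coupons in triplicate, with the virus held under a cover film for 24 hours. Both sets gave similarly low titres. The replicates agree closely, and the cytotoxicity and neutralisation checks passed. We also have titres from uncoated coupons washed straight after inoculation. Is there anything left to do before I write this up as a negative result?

Repeat the test with an inert plastic control incubated for the same 24 hours. Your comparison measures only how much the coating improves on the metal, and metal can be active itself. Bare stainless-steel filter can cut recoverable coronavirus OC43 by four to five log in a day of wet contact. An equally active coating would score zero and still pass all your checks.

1. Look at your absolute titres. A loss on bare coupons well above 1 log, or titres near the detection limit, justifies the repeat. Check the standard's minimum recovery for incubated controls too.

2. Inoculate at least three empty sterile plastic dishes alongside the coupons, with identical inoculum, film, incubation and recovery. Wash extra bare coupons immediately for a baseline.

3. Calculate mean log₁₀ titres per cm² for the baseline (U₀) and the incubated plastic (P), uncoated (U) and coated (C) surfaces. Report background decay as U₀ − P, substrate activity as P − U, the coated article's activity as P − C and the standard reduction as U − C.

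4. If U is close to P and well above the detection limit, your negative result stands. If both collapse, shorten the exposure. If U is far below P, suspect the metal.

5. For an active metal, add a drying test. Put 75 µL of virus on coated and bare 2.5 cm squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Credit U − C to the coating only if U now stays near P.

Label P − C as a departure from the standard, and remember that exposed metal may contribute to it. Low recovery can also reflect retained virus. The evidence for this steel effect comes from one filter material, so run the controls for each virus, substrate and exposure.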